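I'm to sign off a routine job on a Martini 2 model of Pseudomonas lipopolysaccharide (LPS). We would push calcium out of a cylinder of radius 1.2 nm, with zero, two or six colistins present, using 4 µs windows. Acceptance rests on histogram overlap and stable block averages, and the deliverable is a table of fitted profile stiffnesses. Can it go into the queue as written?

Both acceptance tests ask whether the biased quantity is well behaved. Neither asks what has become of the material around it. When a perturbation can arrest a system, steady averages are ambiguous, because something that has stopped moving also stops drifting. And if the treatment promotes arrest, I could mistake that for the effect I meant to measure.

I know that in one Martini 2 LPS composition, calcium depletion can freeze the headgroup region, water included, and that more colistin means an earlier onset. I can't assume it for Pseudomonas LPS, but the ingredients are close. If it happens, my table could show stiffness climbing with dose, and we'd conclude, perhaps backwards, that colistin holds calcium in place.

So the job needs a freezing test on every window before any fitting. I'll add an unbiased, peptide-free run as my reference. From the last microsecond of each window, I'll take separate time-averaged density maps of calcium, core and headgroup water, plus the root mean square fluctuation of each lipid A phosphate. Crisp water spots will be especially persuasive, since LPS is sluggish anyway. Wherever maps sharpen and fluctuations drop, I'll mark the profile as frozen. The table will attribute differences to displacement only over a range that is mobile at all three loadings.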